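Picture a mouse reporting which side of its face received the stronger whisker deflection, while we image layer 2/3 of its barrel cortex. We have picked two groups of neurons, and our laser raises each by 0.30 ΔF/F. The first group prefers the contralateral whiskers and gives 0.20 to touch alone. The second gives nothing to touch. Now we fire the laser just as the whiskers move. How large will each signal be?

Most people add the two responses and then mark everything down for inhibition, which shortchanges the first group. Net suppression is selective. For neurons that the whiskers drive well, just add, and you get 0.50. For untuned neurons, or those preferring the opposite side, add and then remove about 0.1. Our second group therefore lands at 0.20, below its response to the laser alone. So sort by tuning before you predict. That 0.1 has only modest support, so check it by comparing each group's combined response with its sum on interleaved trials.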